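Dear student,

A hasty reader, seeing an introduced protein dwindle under the proteasome blocker MG132, might decide that the proteasome never destroys it. But prolonged, heavy dosing can also deplete its messenger RNA, for reasons still unknown. More generally, a tool can upset something that the readout takes for granted.

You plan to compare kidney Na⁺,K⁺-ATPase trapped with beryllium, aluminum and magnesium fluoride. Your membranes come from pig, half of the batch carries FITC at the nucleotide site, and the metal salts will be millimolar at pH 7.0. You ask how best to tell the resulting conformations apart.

Fluorescence would take an undisturbed reporter for granted, and any disturbance would be scored as protein movement. Your dye must stay responsive, just as that RNA had to stay steady, though the mechanisms are unrelated. Aluminum fluoride strongly quenches FITC on the gastric pump, apparently nonspecifically. I suspect it could give you a spurious conformation too, unnoticed by unlabeled or fluoride-free controls, which each lack an ingredient.

Use FITC to set beryllium and magnesium fluoride beside true E2P phosphoenzyme, starting with 5 mM MgCl₂ and 5 mM phosphate. Study aluminum structurally. Trust its fluorescence only if a fully inhibiting mixture, at steady pH, leaves both free dye and denatured labeled membranes unchanged.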